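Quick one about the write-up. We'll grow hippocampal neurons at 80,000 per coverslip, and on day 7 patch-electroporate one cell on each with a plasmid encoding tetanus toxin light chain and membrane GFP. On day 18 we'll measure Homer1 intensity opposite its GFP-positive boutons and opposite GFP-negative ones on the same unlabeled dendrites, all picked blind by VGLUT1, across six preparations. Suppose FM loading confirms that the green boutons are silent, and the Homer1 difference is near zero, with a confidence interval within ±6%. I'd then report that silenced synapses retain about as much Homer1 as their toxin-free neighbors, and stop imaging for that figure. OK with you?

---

My first question is whether the neighbors really stay toxin-free for eleven days. The light chain is made in the cytosol and lacks the heavy chain needed to enter other neurons, so meaningful spread from one cell is unlikely. Membrane GFP should outline that cell's axon well, and with one source among 80,000 plated neurons, any of its boutons mistaken for negatives would barely affect the comparison.

Could the silenced axon change its neighbors indirectly? A dendrite losing much of its input might adjust all its synapses, but one axon should usually supply a small share at this density. Using unlabeled dendrites also avoids effects of the toxin on postsynaptic trafficking. In the other direction, glutamate from active neighbors could help maintain Homer1 at silent sites. That would bear on why Homer1 stays, but your sentence only says that the levels are similar.

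Then there is selection. Picking blind by VGLUT1 means you aren't choosing sites for having Homer1, so a loss should be visible. Boutons eliminated before day 18 would be missed, but you are describing intensity at existing synapses and making no claim about their survival. FM loading supports the block of vesicle cycling, and an interval within ±6% across six preparations is tight enough to support similarity.

Yes, that's OK with me. I'm fairly confident the result would justify the sentence as you've worded it, so report it and stop imaging for that figure.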